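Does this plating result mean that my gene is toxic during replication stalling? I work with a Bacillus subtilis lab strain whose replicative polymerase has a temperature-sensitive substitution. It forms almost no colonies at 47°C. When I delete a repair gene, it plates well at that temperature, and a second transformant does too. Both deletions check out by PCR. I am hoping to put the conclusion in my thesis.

Colonies like these can arise when a struggling, error-prone strain acquires a mutation that restores its unstable polymerase. Each transformant faces that selection, so two can mislead you together. Before writing, shift both, along with the parent and wild type, to 47°C long enough to deplete the parent's polymerase. Run a western with a loading control. If your transformants retain the protein, report that without calling the gene toxic. Add the gene back and sequence the polymerase allele to investigate why. If even the parent retains it, rely on genetic tests.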